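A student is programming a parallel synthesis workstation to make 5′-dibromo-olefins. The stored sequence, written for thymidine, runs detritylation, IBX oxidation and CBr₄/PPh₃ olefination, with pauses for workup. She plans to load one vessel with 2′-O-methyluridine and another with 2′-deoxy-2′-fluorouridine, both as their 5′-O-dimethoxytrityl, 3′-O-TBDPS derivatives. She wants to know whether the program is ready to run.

**Will the stored sequence transfer?**

Probably not. Both uridines can give mostly a polar product that heating and waiting cannot convert. The uracil may react with the 5′-aldehyde, although this is unproven.

**What should she add?**

She should benzoylate N3 before detritylation, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine for 3–4 hours at room temperature. A free 5′-hydroxyl would also be benzoylated.

**What should she expect?**

Oxidation and olefination together should yield about half. She should confirm by NMR that the imide NH is gone, then pilot each substrate.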